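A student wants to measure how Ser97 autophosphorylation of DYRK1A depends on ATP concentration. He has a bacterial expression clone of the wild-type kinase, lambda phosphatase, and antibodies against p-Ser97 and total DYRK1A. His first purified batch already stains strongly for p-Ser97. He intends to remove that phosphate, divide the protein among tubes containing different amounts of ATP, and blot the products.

**1. Why will the usual approach of stripping the kinase and adding ATP fail?**

Ser97 is modified once, while DYRK1A folds. The mature enzyme has passed that stage, so phosphatase lowers the baseline without restoring the reaction.

**2. What should he prepare instead?**

He should express the activation-loop phosphomimetic Y319E, or Y319D, from a cold-shock vector in E. coli, using 1 mM IPTG for 24 hours at 6 °C. He should then purify it cold on affinity beads, without phosphatase. The low temperature keeps Ser97 largely unmodified, and the acidic residue stands in for a tyrosine phosphorylation that seems to be required first. Wild type made in the cold does not respond, and the equivalent Tyr321 mutants aggregate.

**3. How should he check and interpret the assay?**

He should incubate cold-expressed mutant and wild type for two hours at 37 °C, with and without 100 µM ATP. Only the mutant should gain p-Ser97. He can then vary ATP, subtracting the no-ATP signal throughout. His curve will describe a model that probably captures only part of the natural folding intermediate's behaviour.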